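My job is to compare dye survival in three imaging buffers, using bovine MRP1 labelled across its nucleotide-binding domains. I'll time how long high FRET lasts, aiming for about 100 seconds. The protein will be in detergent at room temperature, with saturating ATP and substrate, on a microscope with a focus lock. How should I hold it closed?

Focus drift would be most people's concern, but the lock covers that.

I'm trying to prevent an event that has two routes, and stopping one leaves the other to produce it. A plant immune receptor can still pull down a pathogen protein after its recognition domain is deleted, because the remainder supports the association.

Similarly, the customary catalytic glutamate-to-glutamine mutation stops hydrolysis, yet closure can simply reverse. Despite its closed structure, mutant MRP1 reopens in about 30 seconds, like wild type. Scoring that as bleaching would understate a 100-second dye lifetime fourfold.

So I can't assume that the mutant is a trap. I'll measure closed occupancy and dwell time for it and for wild type with 1 mM orthovanadate, accepting either only if it clearly outlasts untrapped wild type. Only irreversible signal loss will count as bleaching. If neither holds, I'll estimate dye survival from closed segments, censoring each at opening.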